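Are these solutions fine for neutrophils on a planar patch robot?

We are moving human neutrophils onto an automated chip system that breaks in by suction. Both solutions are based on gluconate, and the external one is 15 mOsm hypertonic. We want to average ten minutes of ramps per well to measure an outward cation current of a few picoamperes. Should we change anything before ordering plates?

Add 100 µM NPPB to every external solution, or gain access with amphotericin instead of suction. A chip dialyzes neutrophils just as a pipette does, and dialysis turns on their "swelling-activated" anion current even in a hypertonic bath. Gluconate passes through that channel about one sixth as readily as chloride, so your averages would count anion entry as cation exit. Perforated cells stay essentially free of this current. Use them to check that NPPB spares your channel. Then switch some blocked, ruptured wells to chloride. More outward current means incomplete block.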